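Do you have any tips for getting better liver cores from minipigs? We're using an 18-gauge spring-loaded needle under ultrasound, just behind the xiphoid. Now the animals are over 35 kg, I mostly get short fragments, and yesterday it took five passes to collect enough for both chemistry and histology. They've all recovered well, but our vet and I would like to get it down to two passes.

I'd move to a 16-gauge needle with a throw of about 20 mm, and make sure the tip is through the liver capsule before firing. Since this started as the pigs grew, my best bet is that part of the throw is now spent in body wall and fat, or in pushing the liver away. Nick the skin, advance 5 to 10 mm into the liver, and check for at least 3 cm of parenchyma ahead, clear of the gallbladder and vessels on Doppler.

Save a clip of the next firing to see what's happening. If the capsule tents or the core contains fat or muscle, you're starting too shallow and may need a longer needle. If the liver slides, fire during a brief ventilator pause or at end expiration. If the needle bends or only catches a thin lobe edge, try a paramedian or right intercostal window, staying clear of the lung. An overnight fast helps keep the stomach out of the way.

If placement looks good and you still get fragments, suspect the needle. Pig liver has tough fibrous septa, so use a fresh needle for each animal and a fully automatic gun. A full-core design gives more tissue than a side notch, and 14 gauge is the next step if your vet accepts the extra bleeding risk. Try the options on abattoir liver first.

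Ask the chemistry lab for its true minimum weight, since a good 16-gauge core is roughly 10 mg wet and one per test may do. Ease the histology core straight into formalin without forceps. If you're measuring iron or other metals, put the other into a preweighed, metal-free tube without saline.

A coaxial introducer is a useful fallback, giving several cores through one capsule puncture and letting you plug the track with gelatin sponge. With the larger needle, scan for free fluid straight afterwards and again before waking the animal.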